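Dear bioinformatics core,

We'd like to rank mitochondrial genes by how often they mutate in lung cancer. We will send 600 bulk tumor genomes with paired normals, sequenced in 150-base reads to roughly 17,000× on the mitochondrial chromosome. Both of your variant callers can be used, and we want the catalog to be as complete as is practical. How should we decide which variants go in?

Dear colleagues,

You'll be picking a few exceptions out of about ten million ordinary observations. At those odds, a very low error rate can furnish more entries than biology does, and strong support is no protection if the error repeats. Genotyping single nuclei from amplified transcripts shows the danger: well-supported molecules, possibly created during amplification, can put mutations in cell types that should lack them.

Your unmutated bases stand where those normal cells do. A 1% call would have a persuasive 170 reads, yet accepting all such calls could inflate the catalog and promote genes that are simply easy to misread.

Between 1% and 5% heteroplasmy, artifacts rich in T>G can pass two callers, a paired normal and a strand filter, even at your depth. We therefore propose requiring more than 5% in tumor, less than 1% in normal, both callers and two reads per strand, excluding positions 513–525 and 3105–3109. We'll compare that set's spectrum with calls at 3–5%, 2–3% and 1–2%. Although 5% sacrifices some real mutations, we'll extend the catalog downward only if every added bin resembles it.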